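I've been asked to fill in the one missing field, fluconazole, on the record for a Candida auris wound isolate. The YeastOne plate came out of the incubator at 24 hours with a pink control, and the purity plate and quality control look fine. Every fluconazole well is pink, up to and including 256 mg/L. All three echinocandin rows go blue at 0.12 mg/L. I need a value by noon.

A hasty switch to judging growth here could make a resistant isolate look susceptible. I reserve that for an entirely pink caspofungin row, where inhibited wild-type C. auris can still convert the dye and the endpoint becomes roughly half the control's growth. The pink row on this plate is fluconazole, and caspofungin changed color normally. Fluconazole is read by color, because estimating its growth reduction tends to miss resistance. With valid controls and no purple or blue well, I will enter greater than 256 mg/L, as the usual instructions direct.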